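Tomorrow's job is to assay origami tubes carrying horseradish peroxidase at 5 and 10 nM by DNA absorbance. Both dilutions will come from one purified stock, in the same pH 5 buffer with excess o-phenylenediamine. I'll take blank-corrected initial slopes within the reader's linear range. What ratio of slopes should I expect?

These concentrations describe the packaging, which can mislead whenever a package is assumed to equal one free enzyme. Open tubes of unknown occupancy can be fivefold slower with this substrate and pH, and worse with tetramethylbenzidine, yet well-loaded closed cages can be 9–10 times faster with ABTS at pH 7.5. With that disagreement between labs unexplained, predicting an absolute rate would require a check against free conjugate.

But I'm comparing a stock with itself. Both dilutions share the same fraction of empty tubes and the same surroundings for each enzyme, so whatever factor applies will cancel. I'll run the pair as planned, divide the 10 nM slope by the 5 nM slope, and expect about two.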